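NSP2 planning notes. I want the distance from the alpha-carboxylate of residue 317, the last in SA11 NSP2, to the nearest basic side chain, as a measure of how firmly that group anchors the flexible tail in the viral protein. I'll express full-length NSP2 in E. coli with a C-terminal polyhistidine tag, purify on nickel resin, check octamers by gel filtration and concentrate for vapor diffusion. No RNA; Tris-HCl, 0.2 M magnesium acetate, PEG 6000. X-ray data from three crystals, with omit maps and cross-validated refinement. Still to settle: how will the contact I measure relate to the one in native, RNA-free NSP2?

I start with what terminal tagging normally relies on: that the end of the chain is a spare handle, whose chemistry doesn't matter to the question. That is often true when the aim is a fold or an oligomer. Here, though, the end of the chain is the very thing I want to measure. Residue 317 has a free alpha-carboxylate only because nothing follows it. Once I append a linker or histidines, that group becomes a neutral peptide bond, with one oxygen replaced by the next residue's nitrogen. The negative charge moves to the end of the tag, at least six residues away.

Would my checks reveal that? The protein could form good octamers, and three crystals could agree perfectly. If the tag is disordered, the density might even stop at 317, tempting me to model a terminal oxygen where there is really an amide nitrogen, which X-rays would barely distinguish. The remaining carbonyl might hydrogen-bond to a lysine or arginine at about 3 Å, but that would not be the native salt bridge. The tail could equally well move elsewhere.

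Even with the right terminus, I'd be cautious about reading distance as firmness. The roughly 0.6 M ionic strength from magnesium acetate weakens exposed charge pairs, and crystal packing can pin a flexible tail. That limits the interpretation, whereas the tag removes the group altogether.

So the planned construct can't report the native contact, because residue 317 will have no alpha-carboxylate. I'd use untagged NSP2 or a cleavable N-terminal tag, with a stop codon directly after 317, and confirm the terminus by intact mass. Then I'd measure the oxygen-to-nitrogen distance, checking tail density and lattice neighbours. To judge anchoring strength, I'd mutate the basic partner and compare tail mobility in solution near physiological salt.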